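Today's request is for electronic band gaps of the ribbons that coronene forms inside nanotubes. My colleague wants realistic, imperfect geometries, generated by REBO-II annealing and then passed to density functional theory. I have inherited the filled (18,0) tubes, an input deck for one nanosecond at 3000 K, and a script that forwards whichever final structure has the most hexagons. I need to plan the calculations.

These geometries arise as molecules shed hydrogen, join at the exposed carbons, and retain or regain hydrogen along their edges. Standard REBO-II sheds too little in a nanosecond. Weakening C–H by an electronvolt or more probably sheds too much, letting the carbon roll up. Our script could then forward a hexagon-rich cage, and I would calculate the gap of the wrong object.

My first job is therefore to set β in the C–H attraction B·exp(−βr) to 1.54 Å⁻¹ instead of 1.4344, for a bond near 3.8 eV. With every hydrogen kept in the cell, I'll cover 1.50 through 1.57 at 0.01 spacing and minimize each product.

Alongside hexagons, the script needs two more tests: a mean guest-atom distance from the best-fit plane around 0.6–0.8 Å, and a bound H/C ratio near 0.3. I'll increase β for unfused, hydrogen-rich material and decrease it for bare, closing shells.

Only inspected ribbons go on to electronic calculations. Packing effects are unknown, so I'll compare several starts, and I'll describe the structures as candidates from a tuned model.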